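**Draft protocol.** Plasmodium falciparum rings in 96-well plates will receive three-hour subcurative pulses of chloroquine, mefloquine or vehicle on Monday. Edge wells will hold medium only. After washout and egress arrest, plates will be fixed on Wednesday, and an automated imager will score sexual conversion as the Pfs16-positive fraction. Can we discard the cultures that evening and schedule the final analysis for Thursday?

**Comments.** This timetable stops at an upstream signal. Such signals can fire even when the steps after them fail, so they tend to flatter the response. In B cells, for example, a truncated IL-13 receptor triggers early STAT6 phosphorylation while dampening later gene induction, making poor responders look good.

Pfs16 is your upstream signal, and a Thursday analysis could label a drug an inducer without one extra gametocyte having formed. On limited evidence, dihydroartemisinin given to rings can produce just this same-cycle mismatch. Whether your drugs do is unknown, so keep the cultures long enough to find out.

1. On Monday, set aside sister wells with N-acetylglucosamine and no egress inhibitor.
2. On Tuesday, measure each arm's parasitaemia before schizonts rupture.
3. On Friday, day 4, count unmistakable gametocytes per red cell on Giemsa smears, and divide by Tuesday's value.
4. Take a later smear to check for delay, then compare treated-to-control ratios between readouts. List any increase found only by Pfs16 imaging as unconfirmed.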